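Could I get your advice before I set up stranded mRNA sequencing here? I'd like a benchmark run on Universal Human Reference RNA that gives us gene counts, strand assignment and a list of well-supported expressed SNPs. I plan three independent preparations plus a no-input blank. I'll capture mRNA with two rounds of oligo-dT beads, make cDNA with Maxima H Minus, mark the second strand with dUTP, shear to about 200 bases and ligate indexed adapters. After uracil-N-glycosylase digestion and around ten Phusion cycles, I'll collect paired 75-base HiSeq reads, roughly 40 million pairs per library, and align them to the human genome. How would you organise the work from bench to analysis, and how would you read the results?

I'd run it as planned, and I'd expect reproducible counts, strand assignment well above 90%, and reliable SNPs in well-covered genes.

At the bench, check RNA integrity, then take three aliquots and the blank through every step together. Remove free dTTP before second-strand synthesis, check library sizes, and pool with distinct indexes. Afterwards, trim adapters, use a splice-aware aligner, and count as reverse-stranded, since read 1 should be antisense.

For the SNP list, I do wonder about Maxima miscopying bases. But reverse transcriptases of this kind make roughly one error per ten thousand bases or fewer, below the sequencer's roughly one per thousand. Those errors are also mostly scattered, whereas a false call would need the same change in several independent molecules and in separate preparations. Even a severalfold higher rate wouldn't do that to any useful extent, so I'd keep the enzyme.

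For calling, mark duplicates and require something like 20 good reads, with at least five supporting the alternative allele, in each preparation. Apply the usual filters for splice junctions, repeats and known RNA editing sites. This RNA pools ten cell lines, so real alleles needn't sit at 50% or 100%.

A good benchmark would show replicate log-count correlations around 0.98 or better for expressed genes, little ribosomal RNA, almost no human reads in the blank, and shared variants that are mostly already in dbSNP.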